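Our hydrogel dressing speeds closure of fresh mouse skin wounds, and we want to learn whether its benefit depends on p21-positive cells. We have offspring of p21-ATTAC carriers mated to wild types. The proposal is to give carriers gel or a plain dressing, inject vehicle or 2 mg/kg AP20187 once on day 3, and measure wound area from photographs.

Any lost benefit scales roughly as the fraction of cells killed multiplied by their remaining contribution. Your design risks shrinking both factors. Heterozygotes probably make insufficient caspase at this dose, so intercross them and select homozygotes. Stored mRNA supplies p21 from about 90 minutes after injury, and the cells act early, so inject just before wounding.

Using baseline-normalized areas over days 1–3, calculate (plain − gel) with vehicle minus (plain − gel) with drug. Because ablation results vary across labs, first confirm dermal depletion by p21 protein staining at 24 hours.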